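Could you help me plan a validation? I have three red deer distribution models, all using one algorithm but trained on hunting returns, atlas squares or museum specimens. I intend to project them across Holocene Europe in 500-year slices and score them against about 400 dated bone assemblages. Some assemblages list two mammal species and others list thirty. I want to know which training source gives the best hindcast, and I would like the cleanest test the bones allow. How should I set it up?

Score every assemblage first, then use the removal of species-poor sites to see whether your comparison holds.

Keeping only long faunal lists looks cleaner, because a short list can easily miss a deer that was there. However, in hartebeest hindcasts scored against Holocene African fossils, dropping poor sites lowers specificity, the true skill statistic (TSS) and AUC. Sensitivity and precision tend to rise, and differences among training datasets persist. This is untested for European deer, so allow for a decline without counting on one.

1. Fit the three models. For each, choose the suitability threshold that maximises sensitivity plus specificity on modern data.
2. Project them to your time slices and freeze the predictions.
3. Assign each fossil record to every slice its dates overlap.
4. Using all sites, calculate sensitivity, specificity, TSS (sensitivity + specificity − 1), AUC and precision.
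5. Among sites without red deer, compare the shares of poor and rich sites predicted suitable. If the rich share is higher, expect filtering to lower specificity. Otherwise, expect it to hold or improve.
6. Remove the poorest sites in stages and rescore each time. A final minimum of five to ten species is a reasonable starting choice, bearing in mind that each stage costs test sites.
7. At every cutoff, record the number of sites and the prevalence, which is the share of test records containing red deer. Higher prevalence alone can lift precision.
8. Compare the three models within each cutoff, where they face identical sites.

Publish the unfiltered scores beside the whole series. Name a training source as best if its lead persists, even when everyone's AUC drops, and describe any lead that reverses as dependent on site selection.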